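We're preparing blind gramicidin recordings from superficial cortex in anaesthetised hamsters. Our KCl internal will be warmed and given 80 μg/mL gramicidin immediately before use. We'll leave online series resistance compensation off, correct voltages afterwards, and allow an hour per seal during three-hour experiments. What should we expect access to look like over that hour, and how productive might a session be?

Many would worry about compensation promoting rupture during large currents in vivo, but yours will be off.

I'm more interested in your assumption that the outcome takes an hour to emerge. Whenever it is settled much sooner, the remaining wait adds no successes and crowds out other attempts. For you, that could mean only three seals tried on a bad day, and an unfairly poor impression of the technique.

My guess comes from living mouse cortex, where the same mixture brings usable patches to about 50 MΩ within ten minutes. Those above 100 MΩ at that stage reportedly never make it. This is thinly documented and unexplained, so hamsters need checking.

Plot series resistance each minute from sealing, and follow the first few laggards for the whole hour. If the pattern carries over, good patches should plateau early and the laggards should stay unusable. Then switch to replacing any pipette still above 100 MΩ at ten minutes, saving 50 minutes each time. Keep waiting longer only if it delivers recordings.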